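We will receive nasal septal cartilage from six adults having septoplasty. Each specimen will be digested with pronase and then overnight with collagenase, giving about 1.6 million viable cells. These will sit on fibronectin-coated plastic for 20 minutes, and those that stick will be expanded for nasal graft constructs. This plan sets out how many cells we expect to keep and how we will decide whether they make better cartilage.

We will budget for 0.55 times viable input, about 880,000 cells, with capacity for 70% attachment. The articular figure of 10% could leave us fivefold short.

Attached, unattached and unsorted cells will be compared at matched passage for three-dimensional matrix production. Stem cell markers cannot establish enrichment, because all three become positive in culture. We expect similar growth and assume no matrix advantage over unsorted cells. Evidence conflicts on collagen expression and unattached cells' multipotency, so each population will undergo collagen I, collagen II and three-lineage testing. Results across laboratories are mixed, so our first digests will check these expectations.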